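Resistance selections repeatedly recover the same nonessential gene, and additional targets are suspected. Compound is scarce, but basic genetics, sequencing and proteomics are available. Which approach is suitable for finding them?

I'd repeat the selection in a strain carrying a second copy of that gene at another locus. It probably encodes an activator or importer whose frequent loss hides rarer mutations, and duplication usually makes that escape much harder. First confirm that the wild-type copy resensitizes an existing mutant. If it doesn't, suspect dominant alleles or loss of compound response elsewhere.

If the compound activates an oligomer, such as ClpP, defective subunits from one copy may trap the wild-type ones. Pilot against the parent, and switch to proteomics if resistance is no rarer.

To save compound, select 10 to 20 independent cultures in small volumes at roughly three to five times the inhibitory concentration, with light mutagenesis if needed. Screen survivors for changes in each copy, genome-sequence the rest alongside the parent, and reconstruct recurrent mutations.

If nothing emerges, several targets may each suffice for killing. Thermal proteome profiling then suits best, using intact cells if the compound needs activation.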